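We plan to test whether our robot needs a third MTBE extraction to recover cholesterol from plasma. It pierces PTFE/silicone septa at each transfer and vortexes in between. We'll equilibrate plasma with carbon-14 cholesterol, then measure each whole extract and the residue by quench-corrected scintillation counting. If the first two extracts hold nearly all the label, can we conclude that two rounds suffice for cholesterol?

Most people would ask about solvent quenching the counts, but your correction covers that. The other thing I notice is solvent washing a punctured laminate, which lets the backing leach into the sample. Your MTBE will very likely collect polysiloxanes through the fractured PTFE. In LC-MS these crowd the spectra and can suppress ionization, which is why that work needs plain PTFE discs and a conical side-port needle to avoid coring them.

To mislead you, though, the contaminant has to affect the measurement. You are counting radioactive decays, and leached silicone carries none of your label. Keep your present septa and needle, and express each extract's activity as a fraction of the amount added. If the first two account for nearly all of it, two rounds suffice for cholesterol.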